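Inside a mouse's brain ventricles lies a small tuft called the choroid plexus. A few of its cells light up in a reporter cross with Ucp1-CreERT2, a tool for deleting genes in brown fat. Routine organ sampling overlooks them.

Now consider fetal gonads undergoing sex reversal. Count cells with Foxl2 but no Sox9 as ovarian granulosa cells, and you also collect supporting-like cells, a different population. In both examples, the selection rule reaches further than its name implies.

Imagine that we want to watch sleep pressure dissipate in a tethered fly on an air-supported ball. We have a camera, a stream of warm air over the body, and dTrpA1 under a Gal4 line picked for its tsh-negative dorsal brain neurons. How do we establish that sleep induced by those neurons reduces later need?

Notice that one rule chooses all the cells we manipulate. Whatever it accidentally includes, we will attribute to the cells we meant. Warm air reaches the thorax too, and the ventral nerve cord there could be our choroid plexus. With one central complex driver, the brain supplies the extra sleep and the cord probably supplies the later loss. We should suspect, though we cannot assume, the same counterfeit rebound here.

Another stain won't tell us who causes what. We need flies with and without tsh-Gal80, which blocks Gal4 in the cord, and parental controls for both. GFP should vanish from the cord and persist in our neurons. Then we ask two separate statistical questions. Does Gal80 change induction, and does it change recovery? If equally strong sleep now leaves no deficit behind, we must not call that deficit homeostasis.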